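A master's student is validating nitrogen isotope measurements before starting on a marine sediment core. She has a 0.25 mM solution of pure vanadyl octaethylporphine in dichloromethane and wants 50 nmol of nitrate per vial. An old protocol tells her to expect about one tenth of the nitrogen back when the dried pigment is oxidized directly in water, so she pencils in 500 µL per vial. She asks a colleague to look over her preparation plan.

Question 1. Which reagent should she use, and is 500 µL the right aliquot?

She should use 0.05 M persulfate in 0.5 M sodium hydroxide and take only 50 µL. This reagent releases nearly all the compound's nitrogen as nitrate with no prior irradiation. She needs 50/4 = 12.5 nmol of pigment, and her stock contains 0.25 nmol per µL. Her original aliquot would produce about 500 nmol of nitrate. She should look up the old protocol's hydroxide concentration, since its poor recovery probably comes from too little base rather than an insoluble or unusually stable pigment. Persulfate at 0.05 M neutralizes roughly 0.1 M hydroxide as it decomposes.

Question 2. How should she carry out and verify the digestion?

For 100 mL of reagent, she weighs out 2.0 g of NaOH and 1.35 g of recrystallized K2S2O8. She dries each aliquot fully in a combusted vial, adds about 1 mL, seals it tightly, and starts with a 55-minute autoclave cycle at 120°C. Blanks accompany every stage, and she uses solvent sparingly because it contributes nitrogen. After measuring nitrate by chemiluminescence, she subtracts the blank and divides by 50 nmol to find the yield. A low value should send her first to the reagent's alkalinity. Finally, she obtains δ15N by the denitrifier method and compares it with an elemental analyzer measurement, aiming for a difference of no more than 0.4‰.

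Question 3. Can she also do without ultraviolet pretreatment for the core?

She cannot assume so. The role of alkalinity is suspected rather than proven, and the limited evidence concerns pure standards. Sediment extracts may contain other metal complexes and much more organic matter. She should divide her own material, irradiate half in dichloromethane for six hours before drying, and digest both halves identically. Core samples should keep the pretreatment until the halves agree in both yield and δ15N.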